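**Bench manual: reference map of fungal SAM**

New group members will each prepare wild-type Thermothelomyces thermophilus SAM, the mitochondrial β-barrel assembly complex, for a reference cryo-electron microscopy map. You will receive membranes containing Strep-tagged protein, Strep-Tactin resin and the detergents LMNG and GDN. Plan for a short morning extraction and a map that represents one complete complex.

A map is built by averaging particle images, so it inherits anything purification does to the particles. Standard buffers leave this fungal SAM prone to artificial dimers, whereas early arginine favors single copies. Work at 4 °C.

1. Add **200 mM arginine** to 100 mM Tris-HCl and 150 mM NaCl, then set pH 8.0. Using this base through elution ensures continuous exposure.
2. To release the complex, extract membranes (about 10 mg/mL protein) for 1.5 hours in base with 2% LMNG, 10% glycerol and protease inhibitors.
3. Clarify, bind to resin and wash away contaminants with base containing 1 mM EDTA and 0.02% GDN. Include 2.5 mM desthiobiotin in that solution to elute.
4. Remove aggregates by gel filtration in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to about 5–6 mg/mL.
5. Verify all subunits by SDS-PAGE. Since pairs can persist, also size the intact complexes by blue-native PAGE. If pairing rebounds after filtration, test arginine throughout. Make grids when complete single copies prevail.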